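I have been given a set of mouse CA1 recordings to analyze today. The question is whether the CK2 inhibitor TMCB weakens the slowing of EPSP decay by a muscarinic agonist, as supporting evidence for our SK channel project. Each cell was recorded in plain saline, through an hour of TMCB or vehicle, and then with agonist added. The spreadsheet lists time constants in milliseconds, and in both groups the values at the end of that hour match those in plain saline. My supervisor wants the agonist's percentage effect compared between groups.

Before normalizing, I should consider what goes into the denominator. CK2 inhibitors can lengthen EPSPs by themselves, even when apamin has already blocked SK channels. An agonist then has little left to prolong, so it looks blocked while still inhibiting SK current. Dividing by a baseline taken in the inhibitor hides that, and the question has to be settled on apamin-sensitive current.

All of this requires the inhibitor to have shifted baseline decay. Experience differs between labs, so the place to check is our own raw values. These cells were followed from plain saline through the entire exposure, and their time constants stayed put. TMCB has used up none of the agonist's range, and the requested analysis is sound.

For each cell, I will calculate 100 × (τ_agonist − τ_before)/τ_before, taking τ_before from just ahead of agonist application. Then I will report the difference between TMCB and vehicle with its confidence interval. A smaller effect in TMCB would support a role for CK2 in the EPSP response.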